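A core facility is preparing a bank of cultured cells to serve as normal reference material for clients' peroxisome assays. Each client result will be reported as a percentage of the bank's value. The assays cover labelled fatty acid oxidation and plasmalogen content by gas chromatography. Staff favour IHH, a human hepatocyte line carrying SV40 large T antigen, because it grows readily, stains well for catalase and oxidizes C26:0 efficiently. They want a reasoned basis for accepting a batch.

Bank control skin fibroblasts, and require evidence of both peroxisomal import routes. HepG2 is an alternative for import and α-oxidation. This choice follows from how each signal arises.

1. The reported value is 100 × sample / reference. A deficient reference inflates every result, and an equally deficient sample scores 100 percent.

2. A normal reference needs its enzymes inside peroxisomes. Catalase gets there through targeting signal PTS1. Thiolase, phytanoyl-CoA hydroxylase and alkyl-DHAP synthase use PTS2 and its receptor PEX7, which IHH lacks. Therefore, stain catalase and thiolase. If only thiolase is diffuse, PTS2 import has failed selectively. If both are, suspect a general defect.

3. Import precedes cleavage of thiolase and alkyl-DHAP synthase. Band size thus records location, and an immunoblot containing only precursors indicates exclusion from the organelle.

4. Oxidation rate equals pmol of labelled product / (hours × mg protein). Phytanic acid needs the hydroxylase, so its rate is markedly reduced in IHH. Pristanic acid and C26:0 bypass that enzyme, and their β-oxidation remains normal or higher. Measure both pathways against control cells.

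5. Acidic methanolysis turns plasmalogen vinyl ether chains into dimethylacetals and acyl chains into methyl esters. The ratio C16:0 dimethylacetal / C16:0 methyl ester therefore tracks plasmalogens. It falls when the synthase is excluded, as in IHH, but is spared by an isolated hydroxylase defect. Working import does not guarantee a normal ratio, however. HepG2 can be very low, so assay it with fibroblasts before accepting it.

6. PTS2 entry also requires PEX5L, so the pattern alone cannot identify the missing component. Introduce PTS2-GFP with each gene separately and inspect after three days. IHH responds only to PEX7. Confirm by PEX7 immunoblot and amplification of each exon, expecting the protein and the exon 1 product to be missing.

Restored import does not establish restored metabolism, so complemented cells must still pass steps 4 and 5. The IHH evidence is limited to a single stock. Test the facility's own, and judge independently immortalized hepatocytes separately.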